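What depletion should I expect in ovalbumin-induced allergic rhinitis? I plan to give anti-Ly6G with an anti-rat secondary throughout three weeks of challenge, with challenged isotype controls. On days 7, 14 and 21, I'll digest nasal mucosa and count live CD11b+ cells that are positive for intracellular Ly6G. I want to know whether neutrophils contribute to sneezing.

Best answer: In an allergy model people will warn you about eosinophils inflating the count, but they are Ly6G-negative and fall outside your gate.

What matters more is that the gate returns one figure for more than one population. Unresponsive members dilute the responsive ones, and any that move the opposite way subtract from them. Mouse decision experiments show how far this can go: attentive animals tend to switch sides after a mistake, but mix in their spells of inattention and they appear to repeat it.

Your mixture is Siglec-F+ and Siglec-F− neutrophils, both found in allergic noses. Imagine that the first make up a third and drop by 90%, while the rest drop by 15%. You would see 40% depletion and might call it a failure, although one population was nearly gone.

So expect that the total may disappoint. Over weeks, this treatment can deplete Siglec-F+ cells more consistently than Siglec-F− cells, for reasons unknown. The evidence is thin, comes from infection, and is mixed across labs, so measure the direction and size yourself. Stain Siglec-F before fixing, keep it out of any dump channel, and set its boundary with a fluorescence-minus-one control. At all three harvests, report each subset's absolute count and its depletion against time-matched controls, with a confidence interval.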